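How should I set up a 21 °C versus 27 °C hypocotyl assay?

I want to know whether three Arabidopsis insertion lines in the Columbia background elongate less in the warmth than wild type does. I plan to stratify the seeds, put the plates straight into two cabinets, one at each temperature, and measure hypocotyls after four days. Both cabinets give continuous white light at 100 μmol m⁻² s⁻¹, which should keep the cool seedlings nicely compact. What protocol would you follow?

Before sowing the insertion lines, test Columbia at both temperatures with the light at 10 μmol m⁻² s⁻¹ as well as at 100. Bright continuous light keeps controls compact, but it also nearly erases the response of seedlings warmed from germination. Expect them to gain only about 20% over the controls at 100, against about 150% at 10. With wild type barely responding, a defective line would look much like a normal one. The blue-light receptor CRY1 causes much of this suppression.

1. Sow and stratify wild type for all four combinations of temperature and intensity. Use the lamps you will use for the real assay, and match the light at plate level between cabinets.

2. Grow the seedlings for four days in continuous light, photograph them beside a scale, and measure the hypocotyls.

3. For each intensity, calculate the percent increase as 100 × (warm mean − cool mean) / cool mean.

4. If your usual light gives a strong response, keep it. If the response is weak, as it probably will be, move to 10. That is a working value and has not been shown to be the optimum.

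5. If you need bright light, repeat the pilot on another schedule. You can keep continuous light at 100, grow every plate at 21 °C for four days, and then move half to 27 °C for four more. The warm seedlings should reach nearly four times control length. Eight-hour days also allow a strong response in bright light, even with warming from germination.

6. Grow the three lines beside wild type under the chosen conditions. Report millimetres as well as percentages, because a line that is already tall at 21 °C can show a smaller percentage for the same added length. State the intensity, schedule and day length, since a mutant's behavior in one setup does not predict its behavior in another.

Nothing in your question requires bright light, so plan on four days at 10, with the pilot run first.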